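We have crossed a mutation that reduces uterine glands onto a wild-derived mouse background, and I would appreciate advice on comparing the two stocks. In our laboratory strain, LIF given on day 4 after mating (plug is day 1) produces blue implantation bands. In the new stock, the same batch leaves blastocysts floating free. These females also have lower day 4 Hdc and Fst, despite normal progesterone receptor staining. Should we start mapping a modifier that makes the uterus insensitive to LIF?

Rule out late receptivity first. Hdc and Fst report progesterone action, and a slowly primed uterus can ignore LIF today yet respond tomorrow. Measure both, plus Ihh and Ltf, on days 4 and 5 against receptive wild-type females of the same background. Should the progesterone targets rebound and Ltf subside on day 5, inject 50 µg LIF intraperitoneally at 09:00 then. Score bands on day 6 against mutants given vehicle. Such a lag is documented in only one line, so let those measurements guide you. If the targets stay down, later dosing is unlikely to succeed.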